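How can an antibody miss something plentiful? Mosquito guts loaded with malaria parasites can look empty when fixed with paraformaldehyde and stained with one particular surface antibody. It works on unfixed guts, so fixation probably alters the fold it recognises.

The immune receptor Siglec-1 hides itself by gripping sugars on its own cell. Even a tightly binding antibody can undercount it until an enzyme clears those sugars away. Each target is present while its recognition site is unavailable.

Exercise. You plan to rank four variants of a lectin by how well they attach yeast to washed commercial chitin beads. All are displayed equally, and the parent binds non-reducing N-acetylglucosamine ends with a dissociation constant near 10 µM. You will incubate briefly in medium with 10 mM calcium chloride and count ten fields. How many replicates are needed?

Solution. This readout also depends on one kind of site, and gives little signal if that site is out of reach. Each lectin needs a chain end as each antibody needs its patch of protein, and untreated beads probably expose too few to anchor a cell. All four variants could look equally inactive, however many replicates you ran.

Before choosing a number, partially digest the beads with mixed endo- and exochitinases. Conditions need testing: start with 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes, then wash well. Keeping untreated beads for comparison, select the mildest digest that separates parent-displaying from non-displaying yeast. Calculate replication from the variation between cultures on those beads.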